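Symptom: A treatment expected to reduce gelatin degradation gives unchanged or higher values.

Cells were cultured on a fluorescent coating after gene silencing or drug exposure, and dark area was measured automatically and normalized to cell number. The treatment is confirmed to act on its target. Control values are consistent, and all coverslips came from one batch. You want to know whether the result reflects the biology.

**Possible cause:** Treated cells may be stripping the coating mechanically. Software cannot tell this from proteolysis by darkness alone, and a batch that tolerates control cells can still fail when adhesion or contractility changes.

**Diagnosis:** Compare raw gelatin with phalloidin in each group, with labels concealed. Look for clean-edged openings against bright ridges of piled gelatin, particularly near heavy stress fibers. Digested spots usually lack bright margins. These signs have not been formally validated. If unsure, rerun with the metalloprotease inhibitor GM6001, under which tears should remain while most digestion disappears.

**Remedy:**

1. Draw around tears and folds, and omit them from background estimation and degradation scoring. Do not rely on size, because digested spots can fuse.
2. Apply a common threshold, and divide degraded area by nuclei in the same retained regions.
3. Give torn area, the fraction of cells omitted, and the percentage of cells with actin puncta over digested spots.
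4. Compare outcomes with and without omission across independent experiments.

**If it persists:** Report inseparable conditions as unquantifiable, and try shorter incubation or stronger crosslinking for every group.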